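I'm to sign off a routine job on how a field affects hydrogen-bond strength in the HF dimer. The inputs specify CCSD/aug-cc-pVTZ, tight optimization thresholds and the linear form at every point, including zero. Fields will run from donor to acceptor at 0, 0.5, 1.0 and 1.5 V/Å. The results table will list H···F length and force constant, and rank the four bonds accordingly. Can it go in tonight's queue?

Anyone would ask whether a switch from bent to linear will contaminate the trend, but we're using the linear form throughout.

What bothers me is that both columns describe the immediate neighbourhood of a minimum. Strength is a difference between two states, together and apart. When a perturbation acts on both states, inspecting one small part of one of them can't be relied on to reveal that difference, and a second measurement at the same spot doesn't fill the gap.

Here nothing in the job ever looks at separated HF molecules. I know the contact length levels off until about 2 V/Å, even though binding is clearly increasing beyond 0.5. The force constant gives curvature, and would itself need checking against energies. We could end up calling the four bonds about equal, or ordering them by trivial differences.

I'll hold the job until it ranks by binding energy against monomers in the same field. That means adding an aligned, optimized HF monomer at each field, plus triple- and quadruple-zeta CCSD(T) energies for extrapolation. The first column becomes D = 2E(monomer) − E(dimer). The second becomes the donor stretch's shift from zero field, with the free molecule's shift beside it. I'll count a growing red shift as support at 1.0 and 1.5 V/Å, but at 0.5, where it can run ahead of binding, D alone will set the rank.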